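Dear student,

To measure how often engineered E. coli escape their dependence on a supplied cell-wall ingredient, microbiologists count colonies on agar lacking it. Ordinary agar can give too low a count, probably because escapees with weak walls burst before forming colonies. Replicates can agree beautifully and still share that error.

Cell biologists meet something similar when staining patients' cells for the copper pump ATP7A. They see it mainly when it is gathered in the Golgi compartment, so a normal amount, spread thinly, can be mistaken for none.

Each method demands something besides existence, and overlooks whatever cannot oblige. Now to your proposal.

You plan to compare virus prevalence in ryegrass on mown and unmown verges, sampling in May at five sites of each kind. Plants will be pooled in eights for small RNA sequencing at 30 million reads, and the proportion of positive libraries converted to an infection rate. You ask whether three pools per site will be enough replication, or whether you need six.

Before counting replicates, ask what an infected plant must do to be counted. As the escapee must survive and the pump must gather, your ryegrass must chop viral RNA into plentiful small pieces. Plants that make few will pass as uninfected, and six pools would only make the underestimate look more precise. If the shortfall differs between verges, you could even invent an effect of mowing.

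Pools in which most or all plants are RT-PCR positive can give almost no viral reads. Weak silencing may be why, though that is unproven. Please don't divide your best library's signal by eight and call it the yield of one infected plant, because it sets no limit for other pools.

Keep an aliquot from each plant, and run RT-PCR on every pool for each virus found in any library or known locally, however blank that pool's reads. Confirm products by sequencing, then test the members of RT-PCR-positive pools singly. Do this first with three pools per site, and use the variation in those plant counts among sites to decide how much more to sample.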